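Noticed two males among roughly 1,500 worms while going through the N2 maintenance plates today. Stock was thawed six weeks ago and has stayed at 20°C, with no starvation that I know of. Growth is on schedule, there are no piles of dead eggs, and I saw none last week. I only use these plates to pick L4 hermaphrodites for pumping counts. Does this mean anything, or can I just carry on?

You can carry on. Two males in 1,500 is about 0.13%, right in the normal range for N2, where spontaneous X chromosome nondisjunction produces roughly 0.1 to 0.2% males. At that rate, seeing none last week is also unremarkable.

Keep picking L4 hermaphrodites for both pumping counts and maintenance, since they won't have mated. If a transferred adult has mated, you may get a burst of males on the next plate, which clears once you go back to L4s. I'd only thaw a fresh vial if unmated hermaphrodites kept giving more than about 1% males.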